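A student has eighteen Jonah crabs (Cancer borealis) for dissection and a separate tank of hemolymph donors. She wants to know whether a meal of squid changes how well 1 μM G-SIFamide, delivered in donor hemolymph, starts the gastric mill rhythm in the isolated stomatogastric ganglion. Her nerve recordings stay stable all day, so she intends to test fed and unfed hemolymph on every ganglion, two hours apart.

**1. How should she allocate the ganglia, and why?**

She should randomly assign nine to fed and nine to unfed hemolymph. A single application of the peptide in hemolymph desensitizes the circuit, removing most of the later gastric mill response for hours despite washing. Whichever sample came second would look weak, and alternating the order would only dilute the feeding difference.

Recovery checks would mislead her. The peptide still speeds the pyloric rhythm, and 1 μM in saline rarely starts a gastric mill rhythm even in fresh ganglia.

**2. What should she do at the rig?**

She needs fresh, chilled hemolymph from donors fed an hour earlier or unfed for at least 24 hours. She surrounds the desheathed ganglion with a 300–500 μL petroleum jelly well and exchanges its contents three times per change. Static wells warm, so saline controls get identical handling. She then follows these steps:

1. Cut descending inputs and wait 30 minutes.
2. Apply saline, then 1 μM peptide in saline, for 15 minutes each. This causes no detectable desensitization.
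3. Superfuse saline for 60–90 minutes.
4. Apply hemolymph alone for 15 minutes, expecting only pyloric slowing.
5. Switch directly to that hemolymph with freshly added 1 μM peptide for 15 minutes.

Any 10 μM saline benchmark needs separate ganglia because it also desensitizes.

**3. How should she measure the response?**

She should find inferior cardiac (IC) bursts lasting at least one second, with pyloric interruptions and coordinated lateral gastric, anterior median, and dorsal gastric activity. Dorsal gastric timing varies, so strict alternation is unnecessary. After dropping the first minute, she labels four 200-second segments rhythmic, irregular, or nonrhythmic. She compares rhythmic fractions and long IC burst counts between groups, with each ganglion as one replicate. A yes/no score would hide differences because most ganglia respond somewhat.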